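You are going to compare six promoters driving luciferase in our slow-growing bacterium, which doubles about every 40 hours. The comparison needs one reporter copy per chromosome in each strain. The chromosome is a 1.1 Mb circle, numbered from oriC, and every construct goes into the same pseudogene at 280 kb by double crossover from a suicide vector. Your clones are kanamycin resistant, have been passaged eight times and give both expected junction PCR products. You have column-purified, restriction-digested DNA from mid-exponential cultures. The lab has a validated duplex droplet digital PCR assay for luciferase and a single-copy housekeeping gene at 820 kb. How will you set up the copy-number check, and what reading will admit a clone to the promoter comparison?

The duplex assay gives luciferase molecules per housekeeping molecule, and reading that as copies per chromosome assumes the two loci are equally abundant. In mid-exponential cultures that can fail, because sequences near the origin are copied earlier. A 40-hour doubling time does not settle the matter, since replication could be slow too.

The positions do help. Your reporter lies 280 kb from oriC in one direction, and the reference, at 820 kb on a 1,100 kb circle, lies 280 kb away in the other. With ordinary bidirectional replication, the forks should reach them at about the same time. I would therefore expect a ratio of one, with no need for stationary cultures or a new reference. Having several chromosomes per cell would raise both counts equally.

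Leftover free suicide vector is unlikely after eight passages. Kanamycin resistance and the two junction products support correct targeting, but they do not exclude a tandem integration or an additional copy elsewhere. Those should push the ratio towards two or more, while a substantial share of unmodified chromosomes would pull it below one.

Tandem copies could mislead you if they stayed joined and entered the same droplet, where they would count as one. Your restriction digestion should prevent that, provided the enzyme cuts between them. Column purification is no particular concern for two short targets measured in the same well, and the different promoters lie outside the luciferase amplicon.

I would run the existing duplex on the DNA you have, in triplicate wells diluted to leave plenty of negative droplets, and use the Poisson-corrected luciferase to housekeeping ratio without any replication adjustment. Admit a clone when its ratio is close to one, with the 95 per cent confidence interval lying within 0.8 to 1.2. Beforehand, confirm on the construct maps that your enzyme cuts within any potential repeat unit and spares both amplicons. I am confident that a clone meeting this standard, with both junctions correct, is a sound single-copy strain for your comparison.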